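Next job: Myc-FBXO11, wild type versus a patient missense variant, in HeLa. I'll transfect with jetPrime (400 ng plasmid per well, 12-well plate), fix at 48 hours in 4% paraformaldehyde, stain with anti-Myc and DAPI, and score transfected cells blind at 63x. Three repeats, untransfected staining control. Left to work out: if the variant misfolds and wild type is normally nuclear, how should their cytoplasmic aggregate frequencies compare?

I first ask what differs between these wells besides the substitution. The tag, DNA dose, timing and fixation are shared, but overexpression can itself produce clumps, and equal DNA does not guarantee equal protein. Would that background cancel? Not exactly, because aggregation rises steeply with concentration. However, to create a false excess, the variant would have to accumulate substantially more than wild type, whereas a misfolded protein is usually degraded faster. Overexpression may magnify its tendency to clump, but wild type shows what that dose does to normally folded protein.

I also wonder whether scoring only Myc-positive cells selects different populations. If variant cells are dimmer, or the worst affected detach, I could miss some. Erasing the difference would take extensive loss, which should be evident as far fewer positive cells.

I therefore expect a higher fraction of transfected cells with cytoplasmic aggregates for the variant, probably with weaker nuclear staining. Wild type should be mainly nuclear, with occasional aggregates in the brightest cells. I would proceed as planned, report that fraction per repeat, and confirm the difference among cells of similar total Myc intensity. The direction is predictable, but the size needs measuring.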